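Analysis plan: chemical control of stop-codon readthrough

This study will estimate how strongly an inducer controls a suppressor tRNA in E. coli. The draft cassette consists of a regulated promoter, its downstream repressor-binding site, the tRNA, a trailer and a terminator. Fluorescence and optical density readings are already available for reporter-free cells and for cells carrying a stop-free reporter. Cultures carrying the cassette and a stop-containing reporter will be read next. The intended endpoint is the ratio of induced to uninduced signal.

The cassette will be amended before this ratio is estimated. As drafted, it transcribes the operator onto the tRNA's 5′ end, which can inactivate the suppressor despite host RNase P. A ratio near one could then be misread as an unresponsive promoter.

The primary construct will retain the operator and add a hammerhead ribozyme that cuts exactly before nucleotide 1 of the mature tRNA. Its 5′ arm will pair with the tRNA's opening bases, and no linker will separate the two parts.

The comparators will be the draft cassette, a catalytically inactive ribozyme version, and a constitutive suppressor to validate the reporter. For each, we will divide fluorescence by optical density and report induced and uninduced values beside reporter-free background before taking ratios.

Background readings from the draft in both conditions, with inducible signal only from the active ribozyme, will be classed as cleavage-dependent rescue. That outcome would not explain why host processing fell short. Generality across promoters and tRNAs is unknown, and any native-leader construct will be considered exploratory because that alternative is untested.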